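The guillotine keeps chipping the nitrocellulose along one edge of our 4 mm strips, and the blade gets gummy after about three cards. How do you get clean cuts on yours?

The gummy blade is the first thing to fix, as it's probably causing the chipping too. Adhesive from the backing card builds up, grabs the membrane and lifts flakes off. If a freshly cleaned blade still chips, suspect a dull edge or too much blade clearance.

I'd work through it in this order:

1. Unplug the cutter and clean both blades with isopropanol on a lint-free swab, wiping away from the edge. Let them dry fully, and repeat every two cards for now. Avoid oil or silicone sprays, which can transfer to strips and spoil wetting.
2. Look for exposed adhesive, and cover it or trim it off before cutting. Laminate with firm, even pressure, protecting the membrane with clean release liner, since poorly bonded areas flake. Leaving cards overnight helps the bond develop.
3. Inspect the blade under a magnifier. Damage at the same height on every strip suggests a nick, while chipping along the whole edge suggests wear or clearance. Sharpen or replace it, and set the gap to the maker's specification.
4. Feed cards membrane side up, square to the guide, with the hold-down keeping them flat close to the blade without touching the read area. One bad edge often means the strip is bending as it's sheared, so check its support and try a slower speed.
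5. If the cards come straight from a very dry cabinet, try a spare after 15 to 30 minutes at around 40% relative humidity, since overdried nitrocellulose is brittle. Dry the strips again promptly before pouching.

For a quick diagnosis, clean the blade and compare the first ten strips with ten from the third card. Gradual worsening means adhesive, while immediate chipping means the blade, support or membrane.

If it persists, switch to polyester-backed nitrocellulose if yours is unbacked, and ask your supplier for cards with a thinner or firmer adhesive. Meanwhile, reject strips chipped near the lines, because damaged edges distort the flow.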